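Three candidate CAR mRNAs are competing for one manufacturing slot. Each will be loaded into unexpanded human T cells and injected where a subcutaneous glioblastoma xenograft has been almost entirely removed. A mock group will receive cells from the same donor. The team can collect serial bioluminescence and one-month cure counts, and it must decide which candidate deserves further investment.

Suppose T cells alone cure a fraction b, and the CAR rescues a fraction c of the remainder. The observable gain is c(1−b). Here b can be 0.8–1, so gains cannot exceed about 0.2, and rankings by cure mostly reflect chance.

Before background killing begins, signal follows approximately B(t) = B(0)exp[(g−k)t], with growth rate g and CAR killing rate k. Subtracting the mock group's mean ln[B(t)/B(0)] from a candidate's leaves −kt. Therefore, rank candidates on this contrast during days 2–8, and consider five-day expansion to lower b. Evidence is limited, so confirm the window in a pilot, especially with unexpanded cells.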